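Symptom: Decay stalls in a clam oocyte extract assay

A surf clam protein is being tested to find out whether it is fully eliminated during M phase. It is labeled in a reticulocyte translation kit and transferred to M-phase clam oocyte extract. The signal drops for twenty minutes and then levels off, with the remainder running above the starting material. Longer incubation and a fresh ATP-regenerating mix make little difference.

Proteins translated in reticulocyte lysate may already carry phosphates. These can hasten hyperphosphorylation in the extract, sparing molecules that would otherwise be degraded, so waiting longer may not help. Incubate an aliquot with immobilized alkaline phosphatase (37°C, 30 minutes) until it runs at its lowest position. Remove the beads on a desalting spin column, and desalt an untreated aliquot too. Follow both in the same extract, counting all bands against their starting totals. Deeper loss after treatment implicates the lysate. The precedent is one protein in frog extract, so continue treating only if the outcomes differ.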